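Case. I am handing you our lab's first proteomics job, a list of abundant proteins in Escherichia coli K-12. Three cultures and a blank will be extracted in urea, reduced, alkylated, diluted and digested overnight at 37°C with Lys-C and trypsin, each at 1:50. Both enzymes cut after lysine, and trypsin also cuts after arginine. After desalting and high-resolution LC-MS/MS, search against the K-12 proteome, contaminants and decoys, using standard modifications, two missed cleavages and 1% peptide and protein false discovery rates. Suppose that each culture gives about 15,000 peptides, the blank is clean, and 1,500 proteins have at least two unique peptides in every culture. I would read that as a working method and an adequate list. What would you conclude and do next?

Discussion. The first test is whether those counts make sense. K-12 encodes about 4,300 proteins, and from general knowledge a growing culture expresses somewhat over half, with a few hundred supplying most of the protein mass. Finding 1,500 in every culture therefore reaches well below the abundant tier. About 15,000 peptides gives up to ten per protein, which is healthy coverage.

The overlapping enzymes could matter if they cut the peptides too short or destroyed each other before finishing. However, Lys-C adds almost no sites beyond those trypsin recognises, so cuts still fall roughly every ten residues. Each enzyme also starts with fifty times its mass of substrate, so digestion of the sample should win over mutual destruction. Inadequately diluted urea could inhibit trypsin, but a badly stalled digest would hardly yield so many peptides within two missed cleavages.

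Urea also forms cyanate overnight at 37°C, and some peptides may be carbamylated and escape the search. That would remove a fraction of the signal from proteins represented by many peptides, which is very unlikely to make an abundant protein vanish.

False identifications cannot account for the list either. A 1% protein false discovery rate implies around fifteen wrong entries, and requiring two unique peptides in all three cultures should reduce that further. The clean blank argues against reagent contamination or appreciable carryover. Very small or very hydrophobic proteins will be underrepresented, but that is an ordinary limit of this method, and you are not claiming that unlisted proteins are absent.

With those results I would be confident that you have a working method and an adequate list. I would run the job as written, send you the 1,500 reproducibly identified proteins with their peptide counts in each culture, and adopt the protocol for the lab's next samples.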